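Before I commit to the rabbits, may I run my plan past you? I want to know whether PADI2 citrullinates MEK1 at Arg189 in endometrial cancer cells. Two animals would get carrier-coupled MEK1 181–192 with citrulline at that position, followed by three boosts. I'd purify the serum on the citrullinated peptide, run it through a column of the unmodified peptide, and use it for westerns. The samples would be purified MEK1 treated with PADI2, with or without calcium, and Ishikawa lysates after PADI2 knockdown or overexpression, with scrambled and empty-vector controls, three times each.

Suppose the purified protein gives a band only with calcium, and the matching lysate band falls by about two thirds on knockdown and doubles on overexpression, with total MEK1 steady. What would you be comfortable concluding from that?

Calcium dependence with purified components points to direct PADI2 catalysis, while the opposing knockdown and overexpression effects, with total MEK1 steady, show that the cellular signal follows PADI2 rather than substrate abundance.

One risk is recognition of citrulline elsewhere in MEK1, since depletion on unmodified peptide would not remove such antibodies. To overturn the assignment, however, other sites would have to supply essentially the whole band. Antibodies raised and purified against a short peptide usually depend on flanking residues as well as the modification, and the Met-His-Arg-Asp-Val context is not repeated in MEK1. Some cross-reaction is possible, but it is a less likely explanation than recognition of the intended site.

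A second risk is MEK2, which shares this catalytic-loop motif and migrates nearby. It could contribute to the lysate band, but it cannot explain the purified MEK1 result, and there is no particular reason for PADI2 to modify only MEK2 in cells.

The plan is sound enough to proceed with the rabbits. Those results would reasonably support the conclusion that PADI2 directly citrullinates MEK1, most likely at Arg189, and that this modification depends substantially on PADI2 in Ishikawa cells. Loss of signal in immunoprecipitated, tagged R189K MEK1, or site-localising mass spectrometry, would make the residue assignment firm. The blots would not establish that Arg189 is the only site, what fraction of MEK1 is modified, or whether kinase activity changes.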